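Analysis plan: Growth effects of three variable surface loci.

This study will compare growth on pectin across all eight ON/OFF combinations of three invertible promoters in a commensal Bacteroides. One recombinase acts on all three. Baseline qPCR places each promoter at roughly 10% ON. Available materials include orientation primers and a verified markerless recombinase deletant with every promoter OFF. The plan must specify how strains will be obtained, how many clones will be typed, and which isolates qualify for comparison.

Further deletions would mostly reproduce the all-OFF state. Assuming independence, all-ON has frequency p = 0.001, requiring about 3,000 independent clones for 95% recovery by n = ln(0.05)/ln(1 − p).

We will therefore express the recombinase from a replicating shuttle plasmid in the existing deletant, then cure the plasmid to fix new combinations. This can remove orientation bias, although evidence covers only one enzyme.

Selection will continue, with expression adjusted if needed, until PCR against parent and wild-type controls shows both orientations well represented at every promoter. Several cultures will then be passaged without antibiotic, and sensitive colonies typed. The rarest combination's estimated frequency will set the screen size, for example about 60 clones at 5%. Allelic exchange will supply unrecovered combinations or replace failed curing.

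Eligible isolates must be restreaked, lack plasmid and recombinase by PCR, and retain their orientations after passage. Several independent isolates per combination will serve as replicates. Growth will be interpreted alongside switch sequences and all three transcript levels, and optical density will be used only after checking for settling.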